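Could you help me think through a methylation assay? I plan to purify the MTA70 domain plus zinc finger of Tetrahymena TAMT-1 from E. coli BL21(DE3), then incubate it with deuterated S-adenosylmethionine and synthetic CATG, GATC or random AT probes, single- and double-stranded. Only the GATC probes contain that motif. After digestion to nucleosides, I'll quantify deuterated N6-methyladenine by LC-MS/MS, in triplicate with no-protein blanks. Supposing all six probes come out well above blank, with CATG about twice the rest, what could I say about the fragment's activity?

The mass spectrometer will be counting adenines that received a deuterated methyl group during your incubation. Methylated E. coli DNA carried along with the protein is unlabelled, so it won't count, and any labelled RNA gives a ribonucleoside that you can distinguish from the deoxynucleoside by mass. What the readout can't tell you is which protein made the transfer.

That matters because BL21(DE3) contains Dam, a trace of which could survive purification, and a no-protein blank wouldn't reveal it. But suppose your fragment were inactive and Dam did all the work. The double-stranded GATC probe should then tower over the others, with the probes lacking that motif at or near blank. Enough Dam to label noncanonical sites would label GATC far more heavily still. You would instead have CATG on top and GATC no better than random AT sequence, so Dam can be at most a minor contributor.

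I would also consider whether the twofold difference reflects the number of available adenines. Since the effect is modest, differences in probe composition could matter, so express the signal per deoxyadenosine and compare within the linear part of the reaction.

With that result, you could reasonably say that the fragment has DNA adenine N6-methyltransferase activity in vitro, accepts both single- and double-stranded probes, and has broad specificity with a modest preference for your CATG probes. A catalytic-motif mutant purified alongside would be useful confirmation. The assay wouldn't establish which adenine is modified, or what the full-length protein prefers in Tetrahymena.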